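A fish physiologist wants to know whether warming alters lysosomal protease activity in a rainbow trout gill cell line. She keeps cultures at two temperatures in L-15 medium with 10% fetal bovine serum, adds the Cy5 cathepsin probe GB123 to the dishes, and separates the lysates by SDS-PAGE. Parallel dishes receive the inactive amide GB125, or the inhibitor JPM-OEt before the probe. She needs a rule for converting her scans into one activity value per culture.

The serum matters here, because it supplies albumin, which non-quenched probes can label without a warhead and which stays fluorescent through SDS-PAGE. Let C be cathepsin signal and A be albumin signal. After background subtraction, a GB123 lane contains C + A, whereas a GB125 lane contains only an albumin term, expected as a strong band near 66 kDa. Lane totals therefore exceed C. A quenched probe would make A small, but no fixed ratio predicts it. Since the terms separate by size, obtain C by integrating only the bands around 24–35 kDa that JPM-OEt suppresses and GB125 does not label.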